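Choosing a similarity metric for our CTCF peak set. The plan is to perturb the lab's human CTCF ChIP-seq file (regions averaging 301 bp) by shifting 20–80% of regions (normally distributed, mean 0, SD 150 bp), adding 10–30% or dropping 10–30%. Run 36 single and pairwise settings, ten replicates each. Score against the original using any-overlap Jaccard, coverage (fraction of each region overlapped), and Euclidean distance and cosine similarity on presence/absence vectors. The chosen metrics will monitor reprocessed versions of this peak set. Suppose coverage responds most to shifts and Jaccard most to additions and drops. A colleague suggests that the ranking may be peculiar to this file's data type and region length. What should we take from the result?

The obvious reading is that the two metrics detect different changes, with coverage tracking position and Jaccard tracking which peaks are present. The geometry supports this. A normal shift with an SD of 150 bp moves a region about 120 bp on average, roughly 40% of a typical peak's width. Shifting 20–80% of regions should therefore cost roughly 8–32% of coverage. Yet a 301 bp region must move about two SDs to lose all overlap, which happens only around 5% of the time, so any-overlap Jaccard barely registers it. Presence/absence vectors are similarly insensitive to small movements.

Additions and drops change membership directly. Dropping 30% takes Jaccard to about 0.70, and adding 30% new regions takes it to about 0.77. The corresponding cosine similarities are about 0.84 and 0.88, a smaller response.

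Could the ranking be peculiar to this file? It does depend on the size of the shift relative to region length. Histone domains several kilobases wide would hardly lose coverage after a 150 bp shift, while 20 bp motif sites would usually lose overlap altogether, making Jaccard very sensitive to shifts. That would matter if we were recommending a metric for genomic intervals in general.

However, we are monitoring reprocessed versions of this same CTCF peak set. They will have the same data type and broadly similar widths and spacing, so the file we perturbed is the appropriate test case. Repeating the exercise on other assays would not change our choice.

The ranking holds for our purpose. We will report both metrics against the original, using coverage to flag positional drift and Jaccard to flag gained or lost peaks. A fall in coverage with nearly unchanged Jaccard points to moved boundaries, while a substantial fall in Jaccard points to a changed peak list.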